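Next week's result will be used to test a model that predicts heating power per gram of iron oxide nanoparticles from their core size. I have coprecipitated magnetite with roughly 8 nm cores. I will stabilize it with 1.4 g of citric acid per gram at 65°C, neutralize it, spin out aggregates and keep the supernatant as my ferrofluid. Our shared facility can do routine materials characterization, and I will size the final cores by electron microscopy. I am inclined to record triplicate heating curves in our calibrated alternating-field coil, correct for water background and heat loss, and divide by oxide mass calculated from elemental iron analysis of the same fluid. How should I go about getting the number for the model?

Dividing by oxide mass from elemental analysis assumes that all the iron in the fluid belongs to particles. Will that hold after this coating step? Citric acid binds magnetite surfaces, but it also dissolves iron oxides, helped by warmth and the large area of 8 nm cores. Is there enough to matter? At 192 g per mole, 1.4 g is 7.3 mmol of acid, while a gram of magnetite contains 13 mmol of iron. That gram has about 145 square metres of surface, which needs only around 0.5 mmol of citrate at two molecules per square nanometre. The excess could complex roughly half the iron at one-to-one binding. That is a capacity, and the actual loss depends on time and pH.

Would the cleanup remove dissolved iron? Citrate keeps iron soluble after neutralization, and spinning out aggregates leaves those complexes in the retained supernatant. They would count in the iron assay while producing essentially no heat. If they held 30% of the iron, heating power per gram would read 30% low in every replicate.

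Does etching also spoil the size input? Losing 30% of the mass shrinks the diameter by about 11%, which could change heating considerably. But microscopy is being done on the final cores, so the model will receive the right size. Those images just cannot reveal how much iron is dissolved.

What about the calorimetry? Small cores may heat weakly, but the calibrated field, water background and heat-loss correction address the main errors, and triplicates will show the scatter. I see no reason to change it.

I would keep the heating measurements and correct the denominator, because dissolved iron is a likely bias, though its size is uncertain. Pass an aliquot of the same fluid through a roughly 3 kDa centrifugal filter and have the facility measure iron in both the whole fluid and the particle-free filtrate. Subtract filtrate iron from total iron, multiply by 1.38 for magnetite, and divide the corrected power by that particle mass.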